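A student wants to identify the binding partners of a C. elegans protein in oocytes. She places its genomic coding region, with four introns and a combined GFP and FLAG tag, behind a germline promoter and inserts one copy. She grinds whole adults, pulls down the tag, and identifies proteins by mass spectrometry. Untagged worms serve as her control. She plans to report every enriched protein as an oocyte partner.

Establish where the bait is expressed before interpreting the protein list.

Question 1. Why is the germline promoter insufficient assurance?

Answer. Native introns may carry enhancers. GATA-factor sites could add intestinal expression, even for a protein known only from oocytes. Gut bait would capture gut partners, which the untagged control would not eliminate. How often such expression occurs is unknown.

Question 2. How should she check?

Answer. She should scan both intron strands for GATA sites, treating hits only as leads, and image whole worms with a long exposure. She then subtracts the mean gut intensity of identically imaged, age-matched untagged worms. A remainder beyond control variation, specific to GFP and recurring in independent insertions, should not be called autofluorescence. Transgene RNA in the intestine would indicate local production.

Question 3. What should she do if the gut contains bait?

Answer. She should rebuild from cDNA with synthetic introns at the same locus, verify confinement, and repeat the pulldown. Persistent gut signal would direct attention to the promoter, untranslated regions and insertion site.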